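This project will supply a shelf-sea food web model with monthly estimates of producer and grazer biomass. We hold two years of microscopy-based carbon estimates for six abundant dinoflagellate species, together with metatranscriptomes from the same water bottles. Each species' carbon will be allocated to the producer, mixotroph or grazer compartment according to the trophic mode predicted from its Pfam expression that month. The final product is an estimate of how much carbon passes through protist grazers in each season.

Allocations will be derived under two reference databases. Genes missing from a reference appear unexpressed in the species bin, so a single database could move a species' entire summer biomass into the wrong compartment. Bootstrap intervals would not show that error.

We will check EukProt and PhyloDB for coverage and shared sources, add missing local taxa, and search each identically, provisionally accepting best hits above 90% identity. Sufficiently complete profiles will be reduced to the classifier's features, zero-filled, scaled with the training scaler and classified. Monthly majority calls will be compared between databases.

All calls, including concordant ones, will be checked against known biology and each bin's summed transcripts per million for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. A seasonal reallocation will be accepted only when both databases show it and these pathways fit.

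Otherwise, the food web model will be run under each plausible allocation, and conclusions that differ will be reported as unresolved. Months lacking data will be flagged separately. Without ingestion measurements, all grazing fluxes remain predictions.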